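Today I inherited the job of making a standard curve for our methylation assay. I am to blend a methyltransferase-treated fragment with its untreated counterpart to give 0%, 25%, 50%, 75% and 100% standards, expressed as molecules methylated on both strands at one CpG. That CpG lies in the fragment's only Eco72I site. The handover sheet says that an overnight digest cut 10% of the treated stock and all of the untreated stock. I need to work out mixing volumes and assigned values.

Calling this stock 90% fully methylated could overstate every nonzero standard, and every unknown read from the curve would inherit the error. Eco72I cuts hemimethylated molecules only partly, with the methyl group on either strand. Roughly half survive 16 hours at 37 °C with 1.8 units per pmol, and I would be counting those as finished product. I cannot treat the cut material as purely unmethylated either, even though a lone methyl group sits beside the bond being cleaved.

First, I will make four synthetic duplexes with our fragment's flanks: one plain, one methylated on top, one on the bottom and one on both strands. Starting at that dose and time, I will settle on conditions that consume the plain duplex and leave the doubly methylated one essentially whole.

Next I need h, the fraction of hemimethylated DNA cut. The evidence for one half is thin, and unit arithmetic cannot supply a better value. I will measure both orientations on 20% polyacrylamide with 8 M urea and take the lower value. Nicked strands count as cut there, so comparing against double-strand cleavage would require a native gel too.

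Then I will redigest the stock under matching conditions. Cleavage is approximately C = N + hH, with N unmethylated and H hemimethylated, so the fully methylated fraction F lies between 1 − C/h and 1 − C. If C is 0.10 and h is 0.5, F is 0.80 to 0.90. I will also check that MspJI cuts the treated stock and spares the untreated one, although that cannot prove both strands are modified.

Finally, each blend gets the value pF, where p is its molar fraction of treated stock. An equal blend would then be 40% to 45%. For tighter values or a top standard near 100%, I must remethylate and retest before mixing.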